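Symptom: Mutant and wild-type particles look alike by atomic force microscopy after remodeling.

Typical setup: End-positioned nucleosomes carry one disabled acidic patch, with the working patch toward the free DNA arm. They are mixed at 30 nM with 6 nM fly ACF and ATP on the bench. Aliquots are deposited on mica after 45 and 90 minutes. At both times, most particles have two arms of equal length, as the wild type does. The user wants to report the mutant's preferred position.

Likely cause: The mutant was imaged partway through its journey. Scarce ACF centers it quickly but may need a night or several days to carry it toward the opposite end.

Remedy: Keep the reaction in solution and deposit fresh aliquots at 4, 17, 48 and 90 hours. Image a parallel reaction containing 100 nM ACF, from 15 seconds onward, to preview the destination. Watch for the arms becoming unequal again. The timing is only a rough guide from gels, so report a position only once widely spaced late distributions agree and resemble the enzyme-rich sample.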